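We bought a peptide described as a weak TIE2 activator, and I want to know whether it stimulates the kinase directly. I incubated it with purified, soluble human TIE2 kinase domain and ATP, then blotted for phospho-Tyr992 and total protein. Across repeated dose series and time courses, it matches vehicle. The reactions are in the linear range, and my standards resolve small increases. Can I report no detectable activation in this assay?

Yes, report the negative result from your blots, giving the phospho-to-total ratios, concentration range and detection limit. A flat TIE2 blot can mislead in confluent cells, where a weak ligand may activate a small junctional pool that is swamped by the remaining receptor. That calls for imaging the phospho-to-total ratio at junctions. Your reaction contains soluble kinase in a mixed solution, so there is no junctional pool to overlook. Keep the claim to direct stimulation of the isolated kinase domain under these conditions.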